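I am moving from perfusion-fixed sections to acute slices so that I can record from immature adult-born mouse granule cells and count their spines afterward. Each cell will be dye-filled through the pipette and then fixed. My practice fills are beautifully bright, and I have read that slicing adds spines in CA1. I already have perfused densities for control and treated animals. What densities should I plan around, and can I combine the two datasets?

Plan for a little over half your perfused densities, and keep the datasets separate. The CA1 gains concern unpatched neurons of another type. Newly formed granule cell spines may retract during slicing or filling, although that mechanism is unproven, and bright dye cannot reveal a spine that has gone.

Take perfused means matched for cell age and dendritic layer, and multiply each by 0.56. Evidence for this factor is limited, so allow at least 0.4 to 0.75. Then run a pilot with fixed time since slicing, filling duration and fixation, and substitute your own mean filled density divided by mean perfused density.

Both groups should fall by a similar proportion. Your treated-to-control ratio should therefore carry over, while the gap in spines/µm roughly halves. Choose your sample size for that smaller gap. Estimate the treatment effect within each preparation and check whether the ratios agree. Pooling raw densities would mix the effect of treatment with the effect of tissue handling.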